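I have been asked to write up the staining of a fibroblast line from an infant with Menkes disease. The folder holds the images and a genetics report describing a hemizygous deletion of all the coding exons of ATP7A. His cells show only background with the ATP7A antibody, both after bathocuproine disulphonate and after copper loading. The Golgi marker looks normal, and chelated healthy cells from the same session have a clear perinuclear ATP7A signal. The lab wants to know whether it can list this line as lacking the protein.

Is there any way these blank cells could contain ATP7A? I would worry about that in a missense line with normal transcript. The endogenous protein shows up mainly when it is packed into the trans-Golgi network, and a variant that spreads through the cell can sink into the background without any fall in amount. In that case I would need a Western blot to tell dispersal from loss.

This boy's only copy of the gene has lost every coding exon, however. His cells have no template for the protein, so there is nothing that could be dispersed. The plain reading of the images is right.

That leaves the ordinary checks on the staining. The healthy cells show that the antibody worked, and the Golgi marker shows that the patient cells were preserved and permeabilised. I will confirm that the sample identifier matches the report and display both lines with identical settings. Then I will list the line as ATP7A-null owing to gene deletion. It should make a useful negative control for our other staining.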